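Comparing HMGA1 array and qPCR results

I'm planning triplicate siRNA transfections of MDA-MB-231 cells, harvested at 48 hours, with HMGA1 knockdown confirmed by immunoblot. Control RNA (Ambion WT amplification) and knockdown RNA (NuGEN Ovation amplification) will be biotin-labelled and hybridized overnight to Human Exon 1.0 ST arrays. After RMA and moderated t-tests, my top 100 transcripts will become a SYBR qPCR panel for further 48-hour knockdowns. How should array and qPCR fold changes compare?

Expect poor agreement, with many of your top 100 showing much smaller changes by qPCR, no change, or the opposite direction.

Your controls and knockdowns use different amplification chemistries, so kit is completely confounded with treatment. Each kit favours different sequences, producing apparent changes that can exceed real HMGA1 effects. Noise from three replicates would mostly just exaggerate the strongest hits somewhat, but kit bias repeats in every replicate, earns excellent p-values and survives RMA. qPCR on unamplified cDNA won't reproduce it, although some strong, true targets may validate.

Prepare all six samples together with one kit, and choose your panel from those arrays.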